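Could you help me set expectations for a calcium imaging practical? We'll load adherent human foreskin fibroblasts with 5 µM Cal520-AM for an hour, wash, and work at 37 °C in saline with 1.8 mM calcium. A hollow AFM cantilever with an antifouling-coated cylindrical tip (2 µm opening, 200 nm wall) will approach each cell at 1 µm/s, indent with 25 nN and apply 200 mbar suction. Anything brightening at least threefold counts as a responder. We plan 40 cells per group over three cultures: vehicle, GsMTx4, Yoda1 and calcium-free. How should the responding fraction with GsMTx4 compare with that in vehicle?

The comparison depends on whether calcium enters through channels or through damage. Tearing would not simply cancel between groups: it would add responders that GsMTx4 cannot block, shrinking the apparent inhibition. Your calcium-free group cannot settle this, because both routes need external calcium.

Suction of 200 mbar across a 1 µm radius would give roughly 10 mN/m in an unsupported hemispherical membrane, which is around the lytic range. However, a fibroblast's membrane is backed by cortex that carries much of the load, and it has folds to draw on. Your tip is also blunt, slow and coated against sticking. Some cells may tear, but tearing would have to account for most responses to hide the drug's effect, which seems unlikely in intact, well-spread cells. You can watch for it as Cal520 draining from the cell, or as entry of propidium iodide added to the bath.

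The other difference is that GsMTx4 sits in the outer leaflet and raises the tension needed to open channels such as Piezo1. A strong stimulus can partly overcome that shift, and calcium release from stores can amplify the remaining influx past your threefold threshold. That makes complete block unlikely, but cells near threshold should still drop out.

Expect a lower responding fraction with GsMTx4 than with vehicle, with some responders remaining. A fall by about half is a rough planning figure, and 40 cells per group should show something like 70% versus 35%, though a modest reduction could be missed. Use about 3–5 µM, preincubate, and keep it in the bath, since it washes out. Calcium-free should give few responders, while Yoda1 should give at least as many as vehicle, provided the dose does not already raise baseline fluorescence. The reduction would support a role for mechanosensitive channels without identifying Piezo1 specifically.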